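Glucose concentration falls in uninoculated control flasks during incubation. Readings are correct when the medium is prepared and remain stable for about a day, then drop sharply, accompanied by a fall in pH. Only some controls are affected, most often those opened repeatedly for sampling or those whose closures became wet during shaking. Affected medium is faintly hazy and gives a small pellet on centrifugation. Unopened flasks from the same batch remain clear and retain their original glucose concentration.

The affected controls are almost certainly contaminated. A lag followed by rapid glucose loss, acidification and haze is the pattern of microbial growth. Since unopened flasks stay clear, the medium and sterilisation are probably fine, and organisms are entering during sampling or through wet closures.

To confirm it, examine the resuspended pellet by phase contrast or Gram stain, and streak it on tryptic soy agar alongside medium from an unopened flask. Incubate at the experimental temperature for two to three days. Colonies resembling your study organism suggest carryover from inoculated flasks, while different or mixed colonies point to handling or the environment.

Repeated sampling is the likeliest route. Sample controls first, in a cabinet or beside a flame, with a fresh sterile pipette each time. Use serological pipettes or extended filter tips, because an unsterile micropipette barrel easily touches the inside of the neck. Wet closures are the other route, since microbes can grow through them. Fill flasks to only 10 to 20% of their volume, reduce the speed or use unbaffled flasks if medium splashes, and dry closures fully after autoclaving. Keep sterile spares to replace any that get wet.

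On the next run, compare three sampled controls with three left unopened until the end. If only the sampled ones turn despite dry closures, switch to sacrificing a separate flask at each time point, or fit a sterile sampling port and a 0.2 µm vent filter. Filter or centrifuge samples promptly and freeze the liquid so glucose consumption cannot continue before the assay.

Exclude the affected controls, and don't subtract their glucose loss as background. Streak the inoculated cultures for purity too, because they had the same handling and their own turbidity would hide a contaminant. Any that prove mixed need repeating.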